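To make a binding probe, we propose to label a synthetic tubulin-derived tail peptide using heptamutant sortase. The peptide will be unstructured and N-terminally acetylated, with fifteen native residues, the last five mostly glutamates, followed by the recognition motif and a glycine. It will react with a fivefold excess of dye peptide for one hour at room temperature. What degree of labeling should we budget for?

This proposal sets a recognition site hard against a compositionally extreme stretch. Enzymes can be sensitive to such surroundings, so lack of structure does not guarantee a quick reaction. The glutamates here might interfere with seating of the motif's leucine. I suspect labeling will be partial, and leftover unlabeled peptide could compete with the probe and make binding look weak.

In disordered protein tails, an acidic run directly preceding the motif can make ligation slow and incomplete. I would order the peptide with one glycine separating the two. That supports over 90% conversion in four hours with a 200-fold excess of triglycine, but your substrate differs and a fivefold excess may do worse. Base the budget on a four-hour pilot at the real dye concentration, sampled half-hourly by mass spectrometry. If speed is essential, test a ten-residue glycine-serine spacer instead.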